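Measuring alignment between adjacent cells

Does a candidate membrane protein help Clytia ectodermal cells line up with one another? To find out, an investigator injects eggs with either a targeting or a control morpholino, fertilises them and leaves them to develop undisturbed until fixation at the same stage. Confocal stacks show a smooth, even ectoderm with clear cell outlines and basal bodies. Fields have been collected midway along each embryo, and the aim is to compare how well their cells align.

A direct comparison of angular spread suits this experiment. Find each cell's angle, θ = atan2(Δy, Δx), from its apical centroid to its basal body. Keep cells with offsets below 1 µm in a separate unpolarised category. For the others, calculate R = √[(mean cos θ)² + (mean sin θ)²], which approaches one when cells agree and zero when directions are evenly scattered. Compare R and the unpolarised fraction between treatments, taking the embryo as the unit of replication.

An earlier screening step would be necessary if the depleted cells had been transplanted. A graft that heals incompletely, standing out as a rosette bordered by stretched cells, can impose an aboral pole on distant host tissue whatever morpholino it carries. Such experiments require integration to be scored in three dimensions before angles are read. Here the morpholino entered the egg and the ectoderm is smooth, so there is no graft or protrusion to supply that cue.

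Subject to the usual checks of morpholino specificity, reduced alignment supports a role for the protein in organising planar polarity.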